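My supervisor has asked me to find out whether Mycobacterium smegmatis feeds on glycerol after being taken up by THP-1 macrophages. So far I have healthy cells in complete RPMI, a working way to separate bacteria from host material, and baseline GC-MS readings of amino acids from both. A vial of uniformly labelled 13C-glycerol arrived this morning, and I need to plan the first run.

Ordinarily I would add tracer to complete medium, but its glucose could give me a false negative. With Listeria in J774A.1 cells, a mere 2.5 mM can leave both partners unlabelled in thriving cultures.

Instead I will feed glucose until infection, wash, and give 20 mM labelled glycerol in glucose-free medium, stopping near six hours to spare the macrophages. That effect may not carry over to my system, so I will run matching wells with glucose and compare enrichment, survival and bacterial counts. If neither fraction labels, I will suspect delivery and leave the question open.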